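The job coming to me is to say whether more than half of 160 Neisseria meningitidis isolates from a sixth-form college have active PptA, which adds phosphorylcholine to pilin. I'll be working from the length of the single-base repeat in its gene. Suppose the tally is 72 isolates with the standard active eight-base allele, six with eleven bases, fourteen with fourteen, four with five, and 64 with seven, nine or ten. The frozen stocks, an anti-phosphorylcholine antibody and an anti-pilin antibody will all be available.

Counting intact frames would give me 96/160, or 60%, but that overstates activity. Meningococcal PptA adds no detectable phosphorylcholine at eleven bases, despite being in frame. Those six join the 64 frameshifted isolates as OFF. Activity at five and fourteen isn't established, so I'll record those 18 as in frame but unresolved.

With A isolates ON, U unresolved and N in total, my range is A/N to (A + U)/N. That is 45% to about 56%, which straddles one half. I need assays, starting with the commoner unresolved length, fourteen.

1. I'll grow a few independent fourteen-base isolates beside eight-base and frameshifted controls. I'll resequence the repeat from those same cultures, since it can change during growth.

2. I'll blot denatured protein for phosphorylcholine. Sugars on meningococcal pilin can weaken the signal from intact colonies, and denaturing removes that interference. I'll lose information about surface exposure, which this question doesn't need.

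3. I'll probe for pilin too, because it can switch off independently.

4. Provided the controls behave, consistent modification makes fourteen ON. Consistent absence with pilin present makes the tested isolates OFF, without proving that length is responsible. Mixed results leave the length unresolved and send me to the other genes in the pathway.

5. I'll recalculate. If fourteen is ON, my lower bound becomes 86/160, and the answer is yes. If the tested isolates are OFF, I'll assay further ones until the range falls on one side of the question.

My bench neighbour asks, "Are you sure the blots will settle it?"

No, I'm not. Denaturing does deal with the sugar interference, but these isolates could lack pilin or disagree with one another, and then I'd have to keep a range. I'll report 45% to 56% for now and grow the fourteen-base isolates first.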